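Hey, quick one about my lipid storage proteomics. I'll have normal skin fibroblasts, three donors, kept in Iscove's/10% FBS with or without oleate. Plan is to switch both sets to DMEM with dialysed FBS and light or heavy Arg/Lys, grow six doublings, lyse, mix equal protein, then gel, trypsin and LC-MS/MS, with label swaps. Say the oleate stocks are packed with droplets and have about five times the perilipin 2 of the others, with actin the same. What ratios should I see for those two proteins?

The fivefold difference belongs to the stock cultures, whereas the measurement comes six doublings later. As described, both sets move into the same DMEM with dialysed serum and no added oleate. That serum retains some lipid, but supplies it equally to both.

Stored triglyceride will then be hydrolysed, used for membranes and divided among daughter cells. Perilipin 2 is stabilised by droplets and degraded as they disappear, while its fatty-acid-driven transcription also subsides. Even without degradation, 64-fold growth would reduce the original excess to a ratio of roughly 1 + 4/64, or 1.06. Any surviving old protein is also light, so the heavy signal reflects only protein made after the switch. Normal fibroblasts are unlikely to sustain the loaded state for that long.

Mixing, gel separation and digestion affect both isotopic forms alike, and label swaps cannot restore a difference lost before lysis.

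Both perilipin 2 and actin should therefore read about 1:1 in either label orientation. To capture the oleate effect, keep albumin-bound oleate in the treated arm throughout labelling, or label first and load for the final 24–48 hours, with matched albumin in controls. If droplet staining confirms comparable loading at harvest, perilipin 2 should approach 5:1 while actin stays near 1:1.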